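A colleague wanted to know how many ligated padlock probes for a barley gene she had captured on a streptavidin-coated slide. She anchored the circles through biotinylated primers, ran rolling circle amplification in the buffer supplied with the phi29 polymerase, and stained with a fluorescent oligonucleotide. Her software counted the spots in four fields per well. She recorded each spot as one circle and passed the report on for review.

These counts cannot yet be read as circles. In ordinary buffer, products spread over streptavidin glass into faint, irregular shapes with several intensity peaks. The software misses dim ones and may count others more than once. She should repeat the experiment with 15% PEG 4000 present during amplification, replacing 15 µl of water in each 50 µl reaction with 50% stock. Each captured circle should then give about one bright, round spot. Compaction oligonucleotides would be a poor alternative, because they leave far fewer spots to count.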